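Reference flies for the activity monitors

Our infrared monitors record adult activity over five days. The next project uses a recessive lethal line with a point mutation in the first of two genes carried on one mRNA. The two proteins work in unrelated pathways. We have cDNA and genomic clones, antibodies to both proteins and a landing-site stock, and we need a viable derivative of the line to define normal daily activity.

1. Rescue with both coding sequences intact and naturally arranged. One point mutation can deplete both products of a shared message, however unrelated their functions, so single-gene rescue may leave flies alive but impaired.
2. Blot the second protein in replicate, because such depletion is documented only narrowly and your allele may differ. Divide each signal by its loading control, then by the wild-type ratio. Aim for about 1.
3. Record activity beside background-matched wild type before adopting the stock. Survival can require less protein than normal movement, and a sluggish reference hides impairment.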